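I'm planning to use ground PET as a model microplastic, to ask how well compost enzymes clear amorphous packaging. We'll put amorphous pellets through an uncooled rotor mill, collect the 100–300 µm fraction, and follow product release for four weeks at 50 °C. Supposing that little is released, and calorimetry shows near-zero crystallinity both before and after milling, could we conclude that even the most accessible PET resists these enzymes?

Your model is made by a process that could change the very susceptibility you want to measure. When only one aspect of structure is checked afterwards, resistance introduced during preparation gets credited to the original material.

Here, zero crystallinity would not establish that the powder is the most accessible PET. Noncrystalline PET includes a mobile fraction, which enzymes attack readily, and a more resistant rigid fraction. Grinding can convert the first into the second without adding crystals, probably through frictional heating. You could therefore overstate how persistent the packaging is.

Before drawing that conclusion, compare both fractions with those of unground pellets. Run triplicate first-heating scans at 10 °C/min, with heat capacity calibrated, and measure the height of the step at the glass transition. Dividing it by 0.405 J/(g·K) gives the mobile fraction, and whatever is neither mobile nor crystalline is rigid. If mobile material has given way to rigid beyond measurement uncertainty, remake the powder from pellets frozen in liquid nitrogen, keep them cold during milling, and check again.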